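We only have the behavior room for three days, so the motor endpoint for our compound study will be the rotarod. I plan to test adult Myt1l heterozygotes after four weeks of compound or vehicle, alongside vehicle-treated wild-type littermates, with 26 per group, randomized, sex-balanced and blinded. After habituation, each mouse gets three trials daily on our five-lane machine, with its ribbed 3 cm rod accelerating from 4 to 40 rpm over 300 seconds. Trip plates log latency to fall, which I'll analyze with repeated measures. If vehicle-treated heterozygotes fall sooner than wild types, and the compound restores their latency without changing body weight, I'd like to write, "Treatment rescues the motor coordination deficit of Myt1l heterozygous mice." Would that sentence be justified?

Let's start with what the trip plate knows, which is when a mouse lands on it. To call that coordination, we need the time before landing to be time spent keeping up with the rod.

Randomization, blinding, littermates and balanced sexes take care of the obvious biases, and 26 per group is a respectable number. Lighter mice often stay on longer, but if the compound leaves weight unchanged, that can't explain treated heterozygotes beating untreated ones. Learning contributes over three days too, though your repeated trials will show whether the groups start apart or separate with practice.

What else keeps a mouse off the plate? On a ribbed rod only 3 cm across, it can dig in its claws and ride around without stepping. It has stopped doing the task, but the timer keeps running. Your rod gains about 1 rpm every eight seconds, and at 20 rpm each turn takes three seconds, so several rides and recoveries could add tens of seconds. That could be much of a group difference.

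Would it even out across groups? We can't assume so. If the heterozygotes have weaker grip or lower tone, they might lose their footing at the same speed as wild types and simply drop while the wild types hang on. A compound that improved grip or the inclination to cling would then restore latency with no change in coordination or weight. It could also go the other way, with clinging heterozygotes hiding a real deficit. I don't know that either happens in your mice, but the plate records couldn't tell us afterward.

A separate grip test wouldn't settle it, because it wouldn't show what they did on the rod. We need to see that, and watching five lanes live is unreliable. A camera would do it without adding any room time.

So I wouldn't write that sentence from trip-plate latencies alone. Keep the three-day schedule, film every trial, and have a blinded scorer record the time to the first full passive rotation or fall, whichever comes first, specified now as the primary endpoint. If both the deficit and its restoration hold on that measure, your sentence is justified, with "on the accelerating rotarod" added at the end.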